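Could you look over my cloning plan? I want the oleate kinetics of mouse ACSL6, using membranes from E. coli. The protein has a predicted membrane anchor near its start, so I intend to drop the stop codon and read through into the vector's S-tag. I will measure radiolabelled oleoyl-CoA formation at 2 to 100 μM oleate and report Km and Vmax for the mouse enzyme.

Each rate you record will come from the whole fusion protein, so any effect of the tag ends up in your constants. In E. coli membranes, human ACSL6 isoform 2 is roughly tenfold less active at 5 μM oleate with a C-terminal S-tag than with an N-terminal hexahistidine tag. Whether position or the particular tag is responsible is unsettled. Results also differ between labs, so treat this as something to check in mouse.

Put hexahistidine on the N-terminus, keep the protein full length, and restore the stop codon directly after the last native residue. Using one vector, express this construct, your S-tagged one and an untagged one in separate cultures.

Measure initial rates at 5 μM and saturating oleate in three independent membrane preparations. Subtract the empty-vector rate and divide by the amount of ACSL, determined with one anti-ACSL antibody. The untagged enzyme must be clearly above background.

Run your full curves on a tagged form that matches the untagged enzyme. If neither matches, take Km and Vmax from the untagged protein.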